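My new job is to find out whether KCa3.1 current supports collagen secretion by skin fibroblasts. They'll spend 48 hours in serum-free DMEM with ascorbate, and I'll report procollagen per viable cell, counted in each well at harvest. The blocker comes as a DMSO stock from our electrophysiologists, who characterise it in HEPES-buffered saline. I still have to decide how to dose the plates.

The obvious worry is that slower growth would masquerade as reduced secretion, but dividing by each well's final count takes care of that.

What's less secure is that everything I know about the inhibitor's strength comes from a solution I won't be using. In a richer mixture, the same nominal amount may do less, perhaps through binding or decay. If DMEM has that effect, my fibroblasts would go on passing current and making collagen, and I'd dismiss a channel I had barely inhibited.

I don't know that this compound is vulnerable. Still, a blocker can fade within minutes in serum-free medium, so fresh addition is no assurance, and I'll let measured block set the doses.

I'll make a series from the saline dose up to about fortyfold higher, in fresh saline, in assay medium incubated for 15 minutes, and in assay medium left on fibroblasts for 48 hours. Each goes onto voltage-clamped KCa3.1-expressing cells, alongside drug-free medium. If the usual dose holds, I'll keep it. Otherwise I'll go higher, adding channel-negative cells to check specificity, until the series includes a concentration that still blocks strongly at 48 hours.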